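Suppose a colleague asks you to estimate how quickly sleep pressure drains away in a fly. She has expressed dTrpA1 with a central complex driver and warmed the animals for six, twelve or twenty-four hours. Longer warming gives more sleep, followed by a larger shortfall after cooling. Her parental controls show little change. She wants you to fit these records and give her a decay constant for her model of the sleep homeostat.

You could fit a curve this afternoon, but it would assume that the extra sleep causes the shortfall. Many brain drivers also label the ventral nerve cord. If brain cells induce sleep and cord cells cause the later loss, longer warming could increase both, and your constant would say nothing about sleep pressure. Parental controls cannot tell you which cells did what.

So first, cross the driver to UAS-dTrpA1 alone and to UAS-dTrpA1 with tsh-Gal80, which represses Gal4 in the cord. Prepare driver-only and effector-only controls with and without Gal80.

Second, image a GFP reporter in brain and cord in both backgrounds, at identical settings. The cord must lose its signal while the target keeps it. If the target itself expresses tsh, you need another approach.

Third, run every genotype together through baseline at 22°C, 24 hours at 29°C and at least one full recovery day. Keep her sex and lighting conditions.

Fourth, take experimental sleep minus its baseline, and subtract control sleep minus its baseline. Do that once for activation and once for recovery. Test directly whether Gal80 changes each effect, because a result merely losing significance does not show that.

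Now decide about the model. If induction is comparable and the shortfall disappears, the shortfall requires tsh-expressing cells, probably in the cord, and you should not fit it as homeostasis. If induction is weaker, be careful, since a real rebound would shrink too. If both disappear, neither can be assigned to the brain target alone. If both remain, repeat her series with Gal80 and fit that, stating that homeostasis is still an assumption. She also needs video and arousal tests to establish sleep, and other drivers sharing the off-target expression to narrow down the brain region.

Genuine rebounds do occur, and the evidence for this split is limited to one driver in constant darkness. These crosses are how you find out about hers.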